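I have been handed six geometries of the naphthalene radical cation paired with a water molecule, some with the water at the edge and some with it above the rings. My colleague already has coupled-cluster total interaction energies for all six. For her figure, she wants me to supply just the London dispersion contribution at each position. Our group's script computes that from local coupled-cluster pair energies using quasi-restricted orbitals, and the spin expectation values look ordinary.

Does the script need changing for a radical? It would matter if I were assembling HFLD totals, meaning Hartree–Fock interaction energy plus dispersion. Then I would default to unrestricted energies for the Hartree–Fock term, because restricted ones tend to do worse for aromatic radical cations with water.

But she already has her totals and wants only dispersion. That term needs a restricted determinant and barely depends on which one I use. No reference interaction energy enters my numbers. I will run the script unchanged with quasi-restricted orbitals and send her the six values.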